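When does a faint signal mean that little is there? Consider Lokiarchaeum, a microbe with an unusual actin skeleton. The probe SiR-actin, developed for eukaryotes, scarcely stains it, probably because it binds that actin weakly. Switch to FastAct, and you see actin in the cell body and its moving protrusions.

Or consider the bridges joining germ cells in fetal mouse ovaries. The customary marker, TEX14, arrives after they form, so early counts miss about half. In each case, the stain earned its reputation on a different form of the target.

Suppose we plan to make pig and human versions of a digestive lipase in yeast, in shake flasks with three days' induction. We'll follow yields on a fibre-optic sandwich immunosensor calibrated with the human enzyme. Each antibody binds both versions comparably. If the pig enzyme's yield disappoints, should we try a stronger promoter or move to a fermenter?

Again, a detector established on one form is judging another, and poor recognition would look like absence. Put the pig enzyme where the odd actin or immature bridge stood, and we might spend months improving an adequate culture.

For this sensor, that's just a possibility. But sandwich ELISAs can misjudge relatives about fourfold despite comparable affinities and linear dilutions, possibly because capture reshapes the second binding site.

So calibration comes next, and we may not need a new probe. Purify a little of each lipase from yeast, measure A280, and read each culture against its own enzyme diluted in medium. If you can't purify yet, compare stained gel bands by densitometry. Touch production only if the shortfall persists.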